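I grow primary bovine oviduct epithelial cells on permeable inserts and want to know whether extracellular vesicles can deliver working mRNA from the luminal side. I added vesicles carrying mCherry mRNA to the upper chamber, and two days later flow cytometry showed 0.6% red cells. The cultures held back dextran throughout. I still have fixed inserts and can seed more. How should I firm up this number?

Find out where those red cells were before dissociation. Primary cultures can carry unpolarized cells on top of a dextran-tight sheet. They meet your vesicles first and could supply the entire signal, so scoring just the top layer would make matters worse.

Stain the fixed inserts for nuclei, ZO-1 and E-cadherin, and mount them with spacers. Take full-height confocal stacks of preselected fields at steps of 1 µm or less. Trace the sheet with mCherry hidden, then examine every red cell in XZ and YZ. A cell is integrated if its nucleus lies among its neighbors' and it shares their junctional belt. It is overlying if it rests above that belt on other cells.

Report 100 × integrated positives / all integrated cells, aiming for about 100 integrated positives. List overlying and doubtful cells separately.

A cell could also take up mRNA within the sheet and then be expelled. Before dismissing overlying positives, see whether untreated inserts carry as many overlying cells, whether earlier positives lie within the sheet, and whether apical washes contain red cells.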